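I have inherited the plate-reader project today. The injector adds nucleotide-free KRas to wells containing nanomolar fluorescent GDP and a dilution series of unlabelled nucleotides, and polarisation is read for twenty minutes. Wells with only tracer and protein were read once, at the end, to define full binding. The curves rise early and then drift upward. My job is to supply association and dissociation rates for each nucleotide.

Before calling that drift nucleotide release, I need to see whether KRas drifts by itself. Perhaps a quarter could be slowly leaving a non-binding state, which endpoint wells would miss. That state is only inferred, so I'll test this batch.

I'll read competitor-free wells for all twenty minutes and fit one-step binding numerically. If they show an additional rise, I'll include reversible conversion to competent protein, equilibrated at injection, alongside both binding reactions. Then I'll fit every well with shared rates. Otherwise my competitors would get credit for the protein's own delay.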